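The rewarding button has just been switched, but a volunteer keeps pressing the old one. A learning experiment counts those presses as exploration, because they select the poorer option. Stubborn habit thus earns a high mark for curiosity.

In brain scanning, a filter that respects anatomy blends fewer neighbouring points than an ordinary one. Where the scoring punishes blending, it can win on restraint alone. Both marks reward an unintended quality.

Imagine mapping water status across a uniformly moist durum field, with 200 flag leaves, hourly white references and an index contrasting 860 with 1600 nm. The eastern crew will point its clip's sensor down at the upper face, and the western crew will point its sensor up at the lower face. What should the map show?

Here too, a detail that divides the groups also enters the score, where it can manufacture a difference. Leaf face stands in for habit or blending, and the west should look wetter, inviting a fruitless search for groundwater.

That direction is a fact about wheat. Its lower face reflects more near-infrared light and less around 1600 nm, probably for reasons of structure or composition. The strong water bands actually make the upper face look wetter.

The crews should agree on one face, and scan some leaves on both to test each index. They could also fit the PROSPECT leaf model, whose water thickness estimate has so far revealed no face bias.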